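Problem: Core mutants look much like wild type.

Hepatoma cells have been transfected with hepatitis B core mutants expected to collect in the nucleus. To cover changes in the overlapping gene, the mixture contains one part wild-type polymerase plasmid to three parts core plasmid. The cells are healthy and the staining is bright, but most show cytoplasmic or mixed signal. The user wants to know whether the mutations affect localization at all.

The 1:3 ratio is high for a localization assay. Although generous polymerase helps complementation, it tends to shift core toward the cytoplasm and can blunt a real nuclear phenotype. These images cannot yet rule out an effect.

Remedy: Repeat below 1:5, using an identical split for all constructs. For total DNA T and polymerase-to-core ratio r, add T × r/(1 + r) of polymerase plasmid. At 1:7, a 2,000 ng mixture contains 250 ng.

Include wells with no polymerase, where nuclear signal should be greatest, and wells with a core-deficient helper if you have one. Accept phenotypes whose direction holds throughout. The size of the bias is unknown and the cutoff is approximate, so also titrate polymerase downward against a fixed dose of a known nuclear mutant, balancing with empty vector.

If the samples still look alike: Examine wild type over several doses and harvest times, as early or weak expression can make it nuclear too. Keep dose, timing and antibody matched, and verify similar core levels on a blot.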